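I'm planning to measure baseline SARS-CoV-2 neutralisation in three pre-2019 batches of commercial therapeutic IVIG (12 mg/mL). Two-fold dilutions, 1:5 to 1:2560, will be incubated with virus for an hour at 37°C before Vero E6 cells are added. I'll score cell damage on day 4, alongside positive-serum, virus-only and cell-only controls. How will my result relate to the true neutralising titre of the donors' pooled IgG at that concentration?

Let's start with what is in the bottle. These donors had never met SARS-CoV-2. They had met seasonal coronaviruses, so we may have some cross-reactive IgG, but it largely binds conserved regions such as S2 or nucleocapsid and is unlikely to protect a Vero E6 monolayer for four days.

Now we ask what separates IVIG from our positive serum, besides specificity. IVIG contains a stabiliser such as glycine, proline or sugar, is often mildly acidic, and may carry traces of solvent, detergent or caprylate. None of our controls contains these, so their effects would not cancel. Could they hide neutralisation? They would have to disrupt antibody binding or damage cells enough to mimic infection. Products usually come at 50 to 100 mg/mL, and our first dilution contains 2.4 mg/mL, so the formulation is already diluted roughly twenty- to fortyfold before virus is added. The medium buffers the acid, the stabilisers are chosen to preserve antibody function, and process residues start at levels fit for infusion. Masking is therefore unlikely, and a 1:5 IVIG well without virus would show any toxicity.

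We also lack serum's complement and nearly all its IgM and IgA. That could matter if we wanted the activity of whole plasma, but our target is pooled IgG, whose neutralising function survives fractionation well. Our 12 mg/mL is also close to the normal serum IgG concentration.

So we should expect all three batches to show cell damage like the virus-only wells at every dilution, while the positive serum protects. We would report a titre below 1:5 at a starting concentration of 12 mg/mL, and that would faithfully reflect the donors' IgG having no neutralising activity detectable in this assay.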